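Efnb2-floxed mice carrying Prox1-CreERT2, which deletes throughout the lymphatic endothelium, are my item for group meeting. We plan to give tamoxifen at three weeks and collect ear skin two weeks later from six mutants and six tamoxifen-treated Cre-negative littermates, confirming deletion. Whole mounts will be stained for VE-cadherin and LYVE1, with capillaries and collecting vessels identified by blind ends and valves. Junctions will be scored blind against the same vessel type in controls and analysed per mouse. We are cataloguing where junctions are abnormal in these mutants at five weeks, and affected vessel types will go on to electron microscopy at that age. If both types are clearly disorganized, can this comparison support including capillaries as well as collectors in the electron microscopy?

The first thing to consider is what disorganized means for each vessel type. Reading broken VE-cadherin staining as damage works where junctions are normally continuous, as in collectors, whereas healthy capillaries have discontinuous buttons. Your blind scoring against the same vessel type deals with that, because normal buttons set the capillary baseline. Ear junctions may still be maturing between three and five weeks, but littermates match the age and the tamoxifen exposure.

Next is whether you can still tell the vessels apart in mutants. Ephrin-B2 helps maintain valves and collector identity, so valves could regress and collectors could gain LYVE1. If you relied on LYVE1 alone, an abnormal collector might be counted as a capillary. However, you are identifying capillaries by their blind ends, which a collector would not acquire simply by losing valves or changing a marker. Valve loss could make collectors harder to find, but it would not explain disorganized junctions in blind-ended vessels.

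Capillary changes could also be secondary, since deletion covers the whole lymphatic network and failing collectors could raise pressure upstream. That would matter if you were claiming that capillaries themselves require ephrin-B2. You are cataloguing where junctions are abnormal at five weeks, and a junction disturbed by poor drainage belongs in that catalogue too. Similarly, Cre-negative controls do not separate gene loss from effects of activated CreERT2, but that concerns the cause of an abnormality and would not change its location in these animals.

Finally, confirming deletion and analysing per mouse protect you against failed induction and against treating many junctions from one ear as independent. Six per group might miss a subtle change, but your decision rests on a clear one. The electron microscopy is at the same age, so you need not assume that the defect persists, and it can address whether the altered staining corresponds to altered ultrastructure.

So yes, if both types are clearly disorganized relative to their own controls, the comparison supports taking both capillaries and collectors to electron microscopy. I would present the plan to your group unchanged.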